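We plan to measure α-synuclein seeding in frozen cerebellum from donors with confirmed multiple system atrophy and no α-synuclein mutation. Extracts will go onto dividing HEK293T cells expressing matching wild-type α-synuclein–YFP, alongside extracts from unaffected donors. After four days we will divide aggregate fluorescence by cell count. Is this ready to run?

The thing to consider is that detection depends on a second process, which a true positive might not support. The copper pump ATP7A, for instance, can be plentiful yet invisible to antibody staining when it fails to collect in the Golgi.

For seeds, the danger arises when they cannot build visible aggregates from the chosen reporter. Brain seeds from E46K mice given E46K fibrils can escape their matching reporter, possibly by growing too slowly for dividing cells, and they call for an E46K,A53T version.

Your seeds are from multiple system atrophy, and these are known to register in wild-type reporter cells. The E46K mutation actually blocks them. So the plan is ready. Keep the wild-type line, read it on day four, and compare patient extracts with the background from your unaffected donors.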